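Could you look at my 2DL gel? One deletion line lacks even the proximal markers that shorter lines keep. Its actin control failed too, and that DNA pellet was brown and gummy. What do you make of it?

Going by your description, that is a failed DNA prep, so don't score the line yet. Actin should amplify whatever the 2DL breakpoint, and a brown, gummy pellet points to oxidised phenolics and polysaccharides, which inhibit PCR.

The quickest check is to run actin on 1:10 and 1:50 dilutions, plus a reaction containing good Chinese Spring DNA spiked with the undiluted suspect prep. Run Chinese Spring alone alongside.

- If dilution restores actin, it was inhibition. Rerun the markers at that dilution. BSA at about 0.4 micrograms per microlitre can help too.
- If the dilutions fail and the spiked reaction also fails, the prep is heavily inhibited and needs replacing.
- If the spiked reaction works but the dilutions don't, there is probably too little intact DNA, which you can check on a gel.

I'd start a fresh extraction anyway. Use about 50 to 100 mg of young leaf, kept frozen until it meets CTAB buffer containing 1.4 M NaCl, 1 to 2% PVP and fresh mercaptoethanol. Do two chloroform extractions and wash the pellet twice in 70% ethanol. A plant spin column kit is a good fallback.

Only if actin works and the proximal markers are still missing should you suspect a mislabelled line or a larger deletion. Then test 2DS markers to see whether the whole chromosome is absent.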